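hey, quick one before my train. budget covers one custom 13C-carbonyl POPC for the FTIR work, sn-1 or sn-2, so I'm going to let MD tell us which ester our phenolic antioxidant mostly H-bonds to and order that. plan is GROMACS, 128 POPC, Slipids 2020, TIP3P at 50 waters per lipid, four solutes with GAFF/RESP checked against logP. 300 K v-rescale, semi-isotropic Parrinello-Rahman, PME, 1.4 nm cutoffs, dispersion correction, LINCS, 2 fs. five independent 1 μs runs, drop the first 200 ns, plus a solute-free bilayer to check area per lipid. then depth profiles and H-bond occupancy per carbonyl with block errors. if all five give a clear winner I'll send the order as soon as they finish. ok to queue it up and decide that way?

Your run settings suit Slipids, POPC is comfortably fluid at 300 K, and 50 waters per lipid is ample. GAFF/RESP is a reasonable partner for it. Slow insertion or clustering of the four solutes could distort the occupancies, but the depth profiles and five independent microsecond runs should expose serious sampling trouble.

The harder question is whether the model can rank two chemically near-identical esters. Their competition for a phenol depends on small differences in depth, orientation and hydration, which follow from the glycerol backbone torsions and ester charges. That region is difficult for lipid force fields, and I wouldn't assume Slipids' good chain and headgroup behaviour guarantees it. A twofold preference corresponds to only roughly 1.7 kJ/mol, well within plausible model error. All five runs would share that bias, so they could agree tightly on the wrong carbonyl. Neither of your checks would catch it, because area per lipid tests overall packing and logP tests bulk partitioning.

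What limits the damage is how the label works. Carbon-13 shifts one carbonyl band down by roughly 40 wavenumbers, leaving the other ester near its usual position. Either lipid should therefore let you watch both sites. They aren't perfectly interchangeable, since hydrogen bonding also lowers the frequency and can push the unlabelled ester's signal into the labelled band. A wrong prediction could thus leave you with a more ambiguous spectrum, and a misplaced expectation about how to assign it.

So queue it up, but don't order on agreement among those five runs alone. My one addition is to run the same system alongside in CHARMM36, with a CGenFF solute and that force field's own water and cutoff settings. If both models pick the same ester, order that one. If they disagree, treat the preference as unresolved, buy the cheaper label and let the FTIR decide. I can't say Slipids will get it wrong, but I'm fairly sure your current plan couldn't tell you if it did.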